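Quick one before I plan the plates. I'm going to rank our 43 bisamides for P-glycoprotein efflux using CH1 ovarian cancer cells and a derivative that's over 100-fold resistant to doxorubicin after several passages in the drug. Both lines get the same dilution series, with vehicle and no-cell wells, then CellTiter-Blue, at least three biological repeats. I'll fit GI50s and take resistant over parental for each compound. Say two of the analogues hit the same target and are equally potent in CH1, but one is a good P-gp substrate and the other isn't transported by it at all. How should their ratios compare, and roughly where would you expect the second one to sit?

Picture each compound arriving at a resistant cell. The substrate enters the membrane and is pumped back out within minutes, over and over, so the cell needs a higher external dose to experience the same target occupancy. The other analogue passes the pump untouched and reaches about the same internal concentration as in CH1. Because efflux continues throughout exposure, that difference persists into the growth readout.

Is the cell still pumping by then? It goes through trypsinization, attachment and several days without doxorubicin, but it resynthesizes surface protein, and selected P-gp overexpression usually fades over weeks or longer, if at all. It would have to lose most of its pump capacity within one assay to erase the contrast, which is unlikely. Plate it in doxorubicin-free medium from recently selected stocks.

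The cell may also have adapted to doxorubicin in other ways, such as lowering topoisomerase II or changing its growth rate or apoptotic threshold. Those changes would need to affect the response to your bisamides severalfold to mislead you. Doxorubicin-specific changes should do little, and any shift in sensitivity at the shared target would affect both analogues alike. Similarly, a difference in how the two lines reduce resazurin largely cancels when each is normalized to its own vehicle wells.

I would expect the good substrate to give a clearly higher ratio, roughly several-fold to tens of fold, though it need not match doxorubicin's 100-fold. The non-transported analogue should sit near 1, roughly between 0.5 and 2, so I wouldn't rank compounds finely within that band. Go ahead with the plates, including doxorubicin to confirm that resistance is holding. For a few high-ratio compounds, adding a P-gp inhibitor such as tariquidar should bring the ratio back towards 1.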